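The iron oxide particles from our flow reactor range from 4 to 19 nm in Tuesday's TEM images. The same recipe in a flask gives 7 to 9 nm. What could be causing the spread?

My best bet is a spread in residence time. In laminar flow, liquid at the centre of the tube moves at twice the average speed while liquid near the wall lingers, so particles grow for very different times. Splitting the stream into slugs with nitrogen or an immiscible carrier is the usual cure. Narrower, tightly coiled tubing also helps.

Next is drawn-out nucleation from slow mixing or heating. For a coprecipitation, use a smaller bore mixer and faster flow, lengthening the coil to match. For thermal decomposition, check that the coil reaches temperature and that evolved gas isn't making the flow surge. The third candidate is wall deposits shedding overgrown particles, which calls for cleaning or replacing the coil.

To separate these, run a clean coil, discard three reactor volumes, and take early and late samples. If both are narrow, Tuesday's probably included start-up material or old deposits. Broadening with time points to fouling. If both are broad, try nitrogen slugs, then turn to mixing or heating if that doesn't help. Measure about 200 particles each time.

If you need material meanwhile, size-selective precipitation will tighten what you have.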